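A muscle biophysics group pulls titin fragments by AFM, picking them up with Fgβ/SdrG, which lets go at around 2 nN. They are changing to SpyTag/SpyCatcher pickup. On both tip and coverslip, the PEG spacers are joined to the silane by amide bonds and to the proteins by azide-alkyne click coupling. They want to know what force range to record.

A tether detaches at its weakest link, so roughly F = min(handle, tip anchor, surface anchor). Strengthening the handle cannot reduce F unless an anchor term also falls.

That can happen with maleimide-thiol anchors, which probably toughen through ring hydrolysis during repeated reversible pulls and miss that conditioning when pulled only once. Amides and triazoles have no such succinimide ring, so here the anchor terms stay fixed.

It follows that covalent pickup should match or exceed the earlier forces at the same loading rate. Record with headroom above 2 nN, as usual.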